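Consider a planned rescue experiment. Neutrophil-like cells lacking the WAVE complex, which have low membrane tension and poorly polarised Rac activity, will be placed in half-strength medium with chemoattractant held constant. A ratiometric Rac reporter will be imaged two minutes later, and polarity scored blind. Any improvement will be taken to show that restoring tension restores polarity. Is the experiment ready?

Most readers will first worry that incoming water dims the reporter, but a ratiometric readout cancels a simple change in concentration.

The weaker link is that the rescue must vouch for its own cause, since only an expansion has been imposed. Expansion alters many things at once, and in a container with collapsible folds, wall stress need not be among them.

Here a doubling of volume calls for about 60% more area, comfortably inside the roughly 100% that neutrophils have to spare. Meanwhile, curvature, shape and cytoplasmic concentrations all change. Polarity could improve through any of these, and tension would wrongly get the credit.

Indeed, in cells with impaired branched actin, mild swelling can partly restore Rac polarity without detectably raising tether force. The force probably stays level because membrane reservoirs open. Neither the swelling nor the rescue therefore shows that tension rose. Laboratories have obtained differing results, so the matter has to be checked in the cells at hand.

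The plan needs paired tether pulls, before dilution and at two minutes, on the surface used for imaging, together with an isotonic sham. Arp2/3 inhibition in wild-type cells should confirm that the assay can see a change. An independent deformation, such as confinement, will help to separate the effects of shape from osmotic side effects. Unless force measurably increases, the result should be reported as rescue by swelling, with its cause left open.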